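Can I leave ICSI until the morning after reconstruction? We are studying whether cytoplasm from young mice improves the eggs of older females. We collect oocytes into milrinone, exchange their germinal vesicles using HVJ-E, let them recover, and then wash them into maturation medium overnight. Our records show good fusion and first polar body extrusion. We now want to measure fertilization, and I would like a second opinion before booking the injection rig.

Yes, inject after maturation, as you planned. Waiting becomes a concern when the transfer is performed at metaphase II. At that stage, aspiration and even HVJ-E fusion can trigger activation, so some eggs leave arrest before receiving sperm. Performing ICSI on the intact recipient, followed at once by spindle exchange with little cytochalasin and rapid fusion, can preserve fertilization. That benefit varies between laboratories, so test both sequences in the same sessions with age-matched eggs if you ever switch to that stage.

You are moving germinal vesicles, which means your cells are in prophase I during manipulation. They reach metaphase II many hours after fusion, so the arrest in question does not yet exist when you handle them. Injecting beforehand would simply put sperm into immature cytoplasm.

Wash out the milrinone thoroughly, mature the oocytes, and inject those with a first polar body at a consistent time. Score two pronuclei plus a second polar body as normal. Report maturation and fertilization separately, using unreconstructed oocytes matured and injected in parallel as controls.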